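The joint activity of the brain's grid cells traces a doughnut shape. Keep only the busiest moments, and it looks clearer in recordings than in simple simulations. Sample at random, and the simulations win. Busy moments probably mark reliable rhythms in the brain but mere noise in the model.

Yeast that depends on a plant enzyme can be used to test herbicide resistance. Yet acidic medium strengthens one herbicide and weakens another, probably in part through uptake. With a single plate recipe, a sensitive enzyme can pass for a resistant one.

In each case, identical treatment suits the candidates unequally.

Exercise.

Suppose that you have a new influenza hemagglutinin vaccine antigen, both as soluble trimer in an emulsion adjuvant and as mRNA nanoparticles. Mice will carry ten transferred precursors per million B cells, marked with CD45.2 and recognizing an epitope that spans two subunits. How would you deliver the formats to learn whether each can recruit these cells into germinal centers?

Solution. Two unlike preparations invite one standard treatment, and whichever lies further from its best conditions will be underrated. The injection route corresponds to the sampling rule or the acidity. Choosing muscle because it suits mRNA might lead you to discard a working protein.

The reason to suspect that direction comes from HIV Env apex trimer in Sigma adjuvant, which barely primes rare precursors intramuscularly but works intraperitoneally at the same dose. Loss of trimer structure is a possible, untested explanation. Hemagglutinin may behave differently, so pilot both routes.

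A day after transfer, give the protein intraperitoneally, starting at 10 μg in 200 μL, and read the spleen. Give mRNA in the thigh, add an intramuscular protein group as a route control, and read their inguinal nodes. Compare on day 13. Priming by either route would establish that the protein can work.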